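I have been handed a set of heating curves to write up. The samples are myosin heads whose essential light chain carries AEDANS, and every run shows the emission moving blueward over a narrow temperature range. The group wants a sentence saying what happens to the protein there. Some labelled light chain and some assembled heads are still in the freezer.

My instinct is to write "burial", but this chain can emit bluer on its own than on the heavy chain, so simply coming off could explain the step. That direction rests on few spectra, and I need my own. I will thaw both stocks, compare their unheated spectra with excitation at 365 nm, and then heat the free chain alone. If it starts bluer and shows no step, release as the regulatory domain melts becomes my leading explanation, pending sedimentation and calorimetry. If the spectra coincide, release alone cannot account for it.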